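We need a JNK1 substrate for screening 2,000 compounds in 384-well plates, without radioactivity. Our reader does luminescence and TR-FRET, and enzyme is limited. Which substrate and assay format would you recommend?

I'd use ATF2 (residues 19 to 96) in TR-FRET, such as the LanthaScreen pairing of GFP-ATF2 with a terbium anti-phospho-Thr71 antibody. ATF2 docks onto JNK1, and the sensitive detection spares enzyme.

Start with 10 µL reactions containing 200 nM substrate, ATP near its Km and 1% DMSO. After an hour at room temperature, add 10 mM EDTA and 2 nM antibody (both final), and read an hour later. Titrate JNK1 first, expecting around 1 nM or less, and stay in the linear range. Include 0.01% Brij-35 to limit enzyme loss on plastic.

You'll need seven plates at 10 µM compound, including controls. Aim for Z′ above 0.5 in a pilot.

ADP-Glo with unlabelled ATF2 usually needs more enzyme, but is good for confirming hits and excluding fluorescence artefacts.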